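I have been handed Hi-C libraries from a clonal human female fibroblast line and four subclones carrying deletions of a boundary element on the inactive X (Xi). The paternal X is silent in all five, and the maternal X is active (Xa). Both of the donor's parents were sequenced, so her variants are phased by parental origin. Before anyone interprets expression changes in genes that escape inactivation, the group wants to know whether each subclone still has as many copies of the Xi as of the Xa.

My first thought is to count every paternal and maternal read as coverage. But these reads record contacts, and pairs within a chromosome (cis) can overcount the Xi, possibly because folding affects their recovery. Could I divide by the unedited line? That only works if the bias is the same in both, and an edit that changes Xi folding can enlarge it. I could end up reporting an extra Xi in a subpopulation that does not exist.

So I should count only pairs between chromosomes (trans), treating each library separately.

I will start with deduplicated pairs with mapping quality of at least 30 at both ends, keep those joining different chromosomes, and drop those joining the two X homologs. Each end gets its allele from its own variants, since a mate on another chromosome tells me nothing about it.

Next I will tally paternal ends, P, and maternal ends, M, by chromosome. Any autosome with a clearly outlying P/M leaves the baseline, because even the starting line could be aneuploid. Summing over the remaining autosomes, I calculate:

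Xi/Xa = [P(X)/M(X)] / [ΣP/ΣM]

That corrects general allelic mapping bias. I will normalize each autosome the same way and see whether the X falls outside their spread. I expect about 1 for balance, 2 for an extra Xi, 0.5 for an extra Xa and 0 for Xi loss, with mixtures in between.

Then I will rerun it with all pairs, cis pairs, and cis pairs at least 20 kb apart. An excess that vanishes in trans points to a contact artifact.

How far can I trust this? Its support is limited to mouse DNase Hi-C, trans counts might respond to compaction or nuclear position, and sensitivity to rare abnormal cells is untested. I will ask for genomic DNA allelic ratios as confirmation, X-paint FISH to distinguish 1:1 from 2:2, and Xist RNA FISH to confirm inactivation.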